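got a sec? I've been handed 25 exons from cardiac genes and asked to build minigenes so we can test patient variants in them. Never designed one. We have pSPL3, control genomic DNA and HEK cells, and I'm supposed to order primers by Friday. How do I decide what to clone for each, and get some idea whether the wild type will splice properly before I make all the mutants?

Clone each exon with about 200 to 300 bases of intron on each side, covering every patient variant. Include neighbouring exons where introns are short. First and last exons won't work in standard pSPL3, so set those aside.

Before ordering, run SpliceAI on each insert within the vector sequence, looking for strong intended sites and cryptic competitors, which pSPL3 is known for. Check primers for common SNPs and inserts for your cloning enzymes' sites.

Sequence the wild types, transfect alongside empty vector, and do RT-PCR with vector exon primers after 24 to 48 hours. Only make mutants once you see mostly correct inclusion. If an exon skips, try longer flanks or a cardiac cell line. Check heart inclusion in GTEx now, since HEK cells lack some cardiac splicing regulation.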